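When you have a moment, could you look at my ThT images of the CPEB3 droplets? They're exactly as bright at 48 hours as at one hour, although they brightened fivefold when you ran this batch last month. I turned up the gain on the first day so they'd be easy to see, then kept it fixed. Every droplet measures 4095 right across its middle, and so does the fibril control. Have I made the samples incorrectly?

Your samples are probably fine, but the images are saturated. A value of 4095 is the highest a 12-bit detector can record, so anything brighter gets the same number. The droplets were already at that ceiling at one hour, so even a fivefold rise would be invisible. Keeping the gain fixed was right, and it just needs fixing at a lower value.

The clipped intensities can't be recovered, but you can repeat the measurement like this:

1. Set up on the brightest things you have, which should be the fibril control and the 48-hour droplets. Turn on the saturation indicator and lower the gain or illumination until the brightest pixels read about 2000 to 3000.
2. If you still have the aged sample, image it beside freshly made one-hour droplets at those settings. That will tell you today whether they brightened.
3. Check that the young droplets are measurably above background. They should look dim, perhaps a few hundred counts. To see them easily, adjust the display contrast, which leaves the recorded values alone, or find them in transmitted light.
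4. Repeat the time course if you need the intermediate points, keeping gain, illumination, exposure, objective and focal depth the same. Use fresh fields to limit bleaching, and include the fibril control each session to catch drift.
5. Measure the mean intensity inside droplets from the raw files, across several fields, and subtract the background before calculating the fold change.

If one setting can't cover both ends, take a short and a long exposure at the same gain, and scale the background-subtracted values by exposure time. If unsaturated images still show no rise, then compare your buffer, ThT concentration and incubation temperature with last month's run.

Do keep the original images, as they still show droplet numbers and rough shape, although saturation makes droplets look larger than they are.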